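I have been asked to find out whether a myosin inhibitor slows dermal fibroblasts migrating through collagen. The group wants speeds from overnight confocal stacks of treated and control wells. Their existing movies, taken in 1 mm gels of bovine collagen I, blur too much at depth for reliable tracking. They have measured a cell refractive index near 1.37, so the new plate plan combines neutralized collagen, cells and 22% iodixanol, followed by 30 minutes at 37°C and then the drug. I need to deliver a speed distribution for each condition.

The iodixanol goes in before the collagen has set, and that matters more than any tracking parameter. It inhibits fibril assembly, with as little as 3% able to prevent gelation. At 22%, I would probably be tracking cells sinking through liquid, and their speeds would say nothing about migration.

I will cast the cells in collagen without iodixanol and allow 30–60 minutes at 37°C, until the gels are cloudy and hold when tilted. Then I will add isotonic medium with 22% w/v iodixanol and replace it two or three times, allowing an estimated hour for equilibration each time. Both treatment and control baths will contain it throughout the recording.

Whether existing fibrils tolerate this soak is unmeasured, so I will first tilt-test untreated, soaked and premixed samples without cells. Failure of the premix alone would implicate iodixanol. The soaked gel also has to last overnight, and fibroblasts must then prove viable and able to spread in it. After those checks, I can start comparing speeds.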